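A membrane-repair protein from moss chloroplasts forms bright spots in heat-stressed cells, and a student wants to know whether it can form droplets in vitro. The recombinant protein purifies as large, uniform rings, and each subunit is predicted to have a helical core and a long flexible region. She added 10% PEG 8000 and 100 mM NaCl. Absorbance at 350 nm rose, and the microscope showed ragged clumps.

Reporting "cannot form droplets" would attribute the rings' behavior to subunits that were never tested. Condensation often relies on flexible regions, ring assembly can tie those up, and PEG then clumps whole rings. It follows that the rings must come apart first. Find the lowest urea concentration that dissociates them by light scattering while sparing the core by circular dichroism, perhaps around 3 M. Premix protein with urea before adding PEG and salt. Because dilution permits reassembly, maintain that concentration in the final sample. Image again, then check whether an assembly-defective mutant forms droplets without urea.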